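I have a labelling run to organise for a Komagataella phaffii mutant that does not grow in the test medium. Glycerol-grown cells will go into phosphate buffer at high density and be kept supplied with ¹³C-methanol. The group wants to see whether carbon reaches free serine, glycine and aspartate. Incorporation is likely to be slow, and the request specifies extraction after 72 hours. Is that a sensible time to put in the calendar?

Three days would worry me if these resting cells were living on formate alone, because then free metabolites carry less label at 72 hours than at 24, even with refeeding. But my substrate is methanol. Non-growing K. phaffii mutants supplied with it gain label across three days, so the wait helps a weak signal. I have no reason to shorten the run. I'll maintain the methanol supply, include unlabelled controls for background, and extract at 72 hours as requested.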